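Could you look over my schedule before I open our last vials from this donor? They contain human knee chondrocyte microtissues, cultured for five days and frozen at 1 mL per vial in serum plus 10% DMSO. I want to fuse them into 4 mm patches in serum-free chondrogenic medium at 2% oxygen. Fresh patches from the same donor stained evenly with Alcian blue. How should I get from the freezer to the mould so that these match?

Most people would tip the vial into ten volumes of culture medium. Here that can kill the outermost cells, probably by oncotic shock as the protein concentration collapses. Your patches would be joined through dead surfaces, giving lasting glycosaminoglycan-poor seams and weaker staining, even with viability near 90%.

Instead, warm your solutions and thaw at 37 °C. Wash each vial's contents in 10 mL of 90% serum medium without DMSO, which clears the cryoprotectant while maintaining protein. Give the tissue five minutes at 50% serum and another five at 10%. Only then wash it into chondrogenic medium and fill the moulds. Keep your oxygen setting. Chondrocyte patches handled this way can look very like fresh ones.

The evidence covers few donors and the mechanism is unconfirmed, so rehearse with a less precious batch. Compare both thawing routes with matched unfrozen microtissues, using confocal live/dead imaging and an ethanol-killed control. At fourteen days, inspect the joints and measure the blue area fraction. If surfaces are already dead, use another vial where possible, because further culture may not repair them.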